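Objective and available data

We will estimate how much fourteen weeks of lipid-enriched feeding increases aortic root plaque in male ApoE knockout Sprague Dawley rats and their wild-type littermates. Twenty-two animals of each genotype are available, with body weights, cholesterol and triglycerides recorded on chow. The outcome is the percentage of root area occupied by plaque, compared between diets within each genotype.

The comparison requires survivors, so we exclude the Paigen recipe of 21% fat, 1.25% cholesterol and 0.5% cholic acid. Wild types withstand it for months, yet it can be abruptly fatal to all knockouts by two weeks, probably through pulmonary edema. Because published experience is mixed, we will verify tolerance locally. Three knockouts will first receive a 15% fat version for at least four weeks, with twice-daily observation and euthanasia for labored breathing. Edema, emboli or persistently surging lipids will rule it out, leaving a chow-only comparison of genotypes.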